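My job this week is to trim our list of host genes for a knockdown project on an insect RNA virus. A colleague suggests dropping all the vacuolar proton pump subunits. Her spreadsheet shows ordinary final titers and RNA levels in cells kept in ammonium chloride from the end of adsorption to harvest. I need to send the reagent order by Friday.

Dropping those genes assumes acidity is unnecessary, and her single schedule cannot establish that. A virus can tolerate a dose present all along yet be badly inhibited when that dose arrives during exponential growth. Nobody knows how common this is, so I will check ours. I will stagger additions closely before, through and after the rise, harvest together, and compare titer and RNA with identically handled controls. The pump subunits stay on the order unless every start time proves harmless and a pH probe confirms that the vesicles were neutralized.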